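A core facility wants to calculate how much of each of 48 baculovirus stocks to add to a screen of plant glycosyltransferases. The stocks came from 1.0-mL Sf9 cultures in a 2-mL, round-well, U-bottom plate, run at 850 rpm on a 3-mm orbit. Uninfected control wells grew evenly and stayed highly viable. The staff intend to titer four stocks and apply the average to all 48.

Sharing a titer assumes that the wells amplified comparably, which requires their cells to stay suspended.

Balancing a cell's buoyant weight against viscous drag gives its sinking speed, v = ΔρgD²/(18μ). Here Δρ is its excess density, g is gravity, D is its diameter and μ is viscosity. If infection widens it by a quarter, v rises by 1.25², or about 1.6 times. The uninfected controls therefore passed an easier test than the producing cells faced.

Shaking opposes sinking by driving flow, with acceleration a = (2πN/60)² × d/2 for N rpm and orbit diameter d in meters. With d = 0.003, 850 rpm gives 1.2 g. Infected Sf9 and Hi5 need about 1,200 rpm in these wells, or 2.4 g, which is twice as much. That requirement is empirical and comes from a single laboratory.

The facility should thus reamplify at 1,200 rpm and run the screen there too. It should confirm that swollen cells leave no sediment and that resuspension does not raise upper-liquid counts. Only then should it titer, check that wells agree and calculate doses.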